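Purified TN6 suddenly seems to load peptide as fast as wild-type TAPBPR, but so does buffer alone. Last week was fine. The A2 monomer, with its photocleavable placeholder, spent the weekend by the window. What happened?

Daylight has most likely cleaved the placeholder peptide. Window glass passes plenty of the near-UV light that cuts it, leaving A2 empty or holding loosely bound fragments. Whatever remains folded then binds fluorescent peptide rapidly without a catalyst. Since buffer alone is just as fast, there is no reason to think TN6 has gained activity. A weekend of warmth may also have encouraged peptide loss.

I'd do the following:

1. Retire the exposed monomer from real experiments. Empty A2 is unstable and aggregates, so its active concentration is now unknown, and adding placeholder back won't reliably restore it.

2. Thaw an aliquot that has stayed frozen and dark. Compare it with the exposed material using buffer, TN6 and wild-type TAPBPR at last week's concentrations, plus a well of fluorescent peptide alone. The protected monomer should again load slowly with buffer or TN6 and quickly with wild type.

3. If the protected monomer also loads quickly in buffer, remake the buffer and peptide dilution in case wild-type TAPBPR got into a shared reagent, and check for an unintended UV step. If you read polarization, a high value with peptide alone points to probe aggregation or sticking, so use fresh probe and a nonbinding plate.

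If that was your only monomer, refold or order another batch. An A2 complex carrying an ordinary peptide of moderate affinity can serve meanwhile, provided you check that it exchanges slowly in buffer and responds to wild type.

Last week's results should stand, but exclude this run. Store the replacement at −80 °C in single-use aliquots, and keep the working tube on ice under foil.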